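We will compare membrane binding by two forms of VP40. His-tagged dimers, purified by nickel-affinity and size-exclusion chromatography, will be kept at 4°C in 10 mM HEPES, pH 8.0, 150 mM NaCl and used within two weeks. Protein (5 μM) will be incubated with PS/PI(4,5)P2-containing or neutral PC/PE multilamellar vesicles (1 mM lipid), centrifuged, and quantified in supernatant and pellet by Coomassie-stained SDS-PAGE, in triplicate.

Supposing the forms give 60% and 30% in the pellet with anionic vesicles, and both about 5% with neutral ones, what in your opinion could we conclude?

Multilamellar vesicles sediment readily and carry bound protein into the pellet, while free VP40 dimers remain in the supernatant. Aggregated protein would also pellet, which is worth considering for a self-associating protein stored for up to two weeks. However, protein that sedimented by itself would do so with neutral vesicles too. Both forms give only about 5% there, so aggregation, trapped liquid and neutral-lipid binding together contribute no more than that. This is far too little to explain either anionic signal or the gap between them.

We can therefore conclude that both forms bind PS/PI(4,5)P2-containing membranes in preference to neutral ones, and that the first binds more under these conditions. Subtracting background leaves about 55% and 25% bound, or roughly 2.75 and 1.25 μM protein, a difference of about 2.2-fold. Provided the triplicates agree reasonably, that is well within what Coomassie densitometry can resolve. It should be reported as a difference in fraction bound at 5 μM protein and 1 mM lipid.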